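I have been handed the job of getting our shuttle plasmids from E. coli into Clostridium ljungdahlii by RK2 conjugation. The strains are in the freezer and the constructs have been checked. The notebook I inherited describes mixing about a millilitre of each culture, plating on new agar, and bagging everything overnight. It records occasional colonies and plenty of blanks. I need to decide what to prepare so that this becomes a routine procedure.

My first thought is to make everything fresh, but for the agar that would be a mistake. These matings do worse when wet, probably because the cells only stay in close contact once the agar has absorbed the liquid. A few minutes with the lid off is unlikely to be enough. I will therefore pour rich, antibiotic-free 1.5% agar ahead of time, give it one to two days unsealed and inverted at 37 °C, and allow time for it to become anaerobic. Two weeks of ageing would also serve.

Next I need enough cells. At roughly two transconjugants per million recipients, one millilitre leaves too much to chance. I want about 40 mL of recipient at OD600 0.2–0.3 and 40 mL of donor at 0.2–0.5, plus 10 mL of helper if my donor has no transfer genes. Expressed as OD600 × mL, my targets are 4.5–12, 2–20 and 5. These are practical amounts rather than proven optima.

I must avoid adding the water back. After a last wash in anaerobic medium, the E. coli go into about 100 µL. The recipient gets only its own residual liquid, so the combined volume stays near 100 µL. I will spread that and let it dry right down during 12–20 anaerobic hours at 37 °C. The bags stay in the drawer.

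New transconjugants may grow badly on a surface, so I will scrape them into 2–3 mL of medium, embed them in selective medium with 1.5% low-melting agarose at about 37 °C, and wait three to seven days. Recovering the plasmid into E. coli and digesting it will tell me whether it is intact.

Support for drying is limited, so I trust its direction more than its size. I will share one mixture equally among fresh and dried plates at two volumes, in triplicate, and standardise on the best yield per recipient. If everything is low, I will look at the replicon before worrying about Dam or Dcm methylation.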